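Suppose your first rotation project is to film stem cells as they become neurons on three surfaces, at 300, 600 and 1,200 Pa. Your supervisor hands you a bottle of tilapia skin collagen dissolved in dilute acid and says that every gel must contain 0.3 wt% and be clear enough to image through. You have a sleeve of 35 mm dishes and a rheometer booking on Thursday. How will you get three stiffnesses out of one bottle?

The stiffness of this collagen climbs predictably with the crosslinker EDC, provided you keep its partner, NHS, low. So write down one mole of NHS for every ten of EDC. You may remember using one to two, or one to one, in coupling reactions, but here those proportions cost you the linear response. Don't drop NHS altogether, either, or your gels will be two to three times softer.

How much EDC do you need? Work between 22 and 100 millimolar, final concentration, which buys you about 150 to 1,500 pascals. Ten millimolar won't make a stable gel, so doubling upward from a tiny dose wastes dishes. Going beyond 100 won't soften anything, but you soon reach a plateau.

At the bench, leave the collagen in HCl at pH 3. Resist reaching for neutralizing buffer, because it brings on fibrils that cloud your view. Make up the crosslinkers in water with sodium chloride, using the same salt level for every gel. Chill both solutions on ice, combine them and shake about twenty times. Spin for a minute at 1,000 rpm and four degrees, put the tube back on ice, and promptly pour two milliliters per dish. After a night at 25 degrees, wash six times in PBS, forty minutes each time.

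For Thursday, make gels at 22, 50 and 100 millimolar, and measure them at 24 hours between parallel plates at 37 degrees. You want clear discs about 1.5 millimeters thick, with storage modulus above loss modulus across the frequency sweep. Thin gels or jumpy readings suggest too little crosslinker.

Now join neighboring points with separate lines, since the curve is shallower above 50. Your targets should fall near 29, 42 and 80 millimolar. Those estimates come from just one laboratory's material, so trust your own curve, and redo it if the lot, salt or pH changes. Finally, coat with vitronectin and seed on top. This recipe doesn't cover embedding cells or stiffening gels that already contain fibrils.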